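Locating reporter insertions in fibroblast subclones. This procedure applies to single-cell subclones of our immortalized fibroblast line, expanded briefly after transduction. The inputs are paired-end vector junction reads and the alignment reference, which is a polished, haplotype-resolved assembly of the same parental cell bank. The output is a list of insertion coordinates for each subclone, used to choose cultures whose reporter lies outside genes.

1. Note the reference in the run record. Identity cutoffs can erase a site when its flank differs from the reference, because its reads fail together. Our assembly comes from these cells, so that mismatch is not a concern.
2. Trim the reads and run BLAT at the usual 95% identity, which removes poor matches.
3. Keep unique hits with intact junctions, because ambiguous placements can create false sites.
4. Merge positions within about seven bases to absorb alignment jitter, and report the coordinates with their gene annotations.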